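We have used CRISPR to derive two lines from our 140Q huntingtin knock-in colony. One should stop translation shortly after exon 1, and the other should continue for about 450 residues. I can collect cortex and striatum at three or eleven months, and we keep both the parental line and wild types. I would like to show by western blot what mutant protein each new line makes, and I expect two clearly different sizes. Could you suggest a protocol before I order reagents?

Order mEM48 and nitrocellulose. The anti-polyglutamine antibody 1C2 seems the natural choice, but it can miss short mutant huntingtin at knock-in levels, whereas mEM48 detects soluble fragment and aggregates alike. PVDF adds a second risk of a false negative, because it can lose the fragment.

1. Verify that both alleles still encode the mEM48 epitope, immediately after the proline-rich region of human exon 1.
2. Collect at three months. In older mice, more protein is aggregated, beginning in the striatum.
3. Sonicate the tissue in RIPA with protease inhibitors, and load the whole lysate on a 4-12% or 4-20% Tris-glycine gel.
4. Include wild type, the parental line and a repeat-matched exon 1 transgenic lysate. The transgenic signal will be far stronger, so load less.
5. Transfer everything to nitrocellulose, including the stacking region where aggregates remain.
6. Begin with mEM48 at 1:50, then adjust using positive and wild-type samples, since stocks vary in strength.
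7. Find the band that aligns with the transgenic control, near 50 kDa. On Tris-acetate, the same fragment can run near 100 kDa.
8. Require its absence from wild type, because mouse IgG heavy chain also runs at 50 kDa. The edited lines should keep this small band while losing the parental full-length mutant protein and larger fragments.

You may well see the same size in both lines. Proteolysis or incomplete splicing can generate an exon 1-sized species, and the longer predicted product may never appear. Use sequencing to establish each truncation, since comigration does not map a protein's end.

Results elsewhere are mixed. The antibody preference comes from the developers of mEM48, and the membrane advice from a single laboratory, so pilot both antibodies and both membranes on your own material. The exon 1 end-specific antibodies 1B12 and 11G2 also work on direct blots, though their performance relative to mEM48 is not established.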